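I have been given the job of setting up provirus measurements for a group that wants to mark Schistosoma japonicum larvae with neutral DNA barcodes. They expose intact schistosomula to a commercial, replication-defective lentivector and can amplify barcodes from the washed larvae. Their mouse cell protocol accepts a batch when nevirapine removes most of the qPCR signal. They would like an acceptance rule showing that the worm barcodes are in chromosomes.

The essential step is to base acceptance on a heat-inactivated control and sequenced vector–genome junctions. In intact S. mansoni schistosomula, antiretrovirals can leave provirus readings essentially unchanged despite integration, including drugs that need no activation. If S. japonicum behaves similarly, the mouse rule would reject good batches. The evidence is slim even for S. mansoni, so I must test this species directly.

My procedure will run in this order.

1. I treat the vector with DNase, inactivate half for two hours at 65°C, and dose parallel cultures equally. Between 24 and 48 hours, I assay early and late vector cDNA. Substantial signal in the inactivated culture would make me suspect carryover.

2. I choose two independent anchor sets for retrotransposons abundant in this species. After preamplification between anchors and vector, I run vector-specific qPCR and divide by the copies in unamplified DNA at the same dilution. The active culture must come out clearly ahead.

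3. I sequence the junctions, since intact particles could deliver DNA that never enters a chromosome. A candidate must contain the vector end and no fewer than 30 uniquely mapped host bases at mapping quality 30. Duplicates are removed, and positions within 250 bases become one site.

4. I distinguish candidates whose long terminal repeat ends in CA immediately beside host sequence, as integrase would leave it. These may be a small fraction. I cannot assume that the others are sound insertions.

5. I test nevirapine as a side experiment, using identical drug and vector stocks on larvae and mouse cells. Suppression in the mouse cells verifies the stocks only. An unchanged worm signal will not fail the batch.

The rule I will send is that a batch passes when heating removes the signal and authentic junctions are recovered. Passing will not show that every larva is marked, or that anything on the vector is expressed.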